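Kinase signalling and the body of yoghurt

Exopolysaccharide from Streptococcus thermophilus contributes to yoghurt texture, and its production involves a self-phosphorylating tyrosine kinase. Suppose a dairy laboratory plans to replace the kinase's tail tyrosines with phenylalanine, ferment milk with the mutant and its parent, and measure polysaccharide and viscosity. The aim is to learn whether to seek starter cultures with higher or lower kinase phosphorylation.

The substitution must be validated before it can represent unphosphorylated kinase. In at least one Vibrio cholerae strain, certain tail substitutions in the kinase VpsO reduce polysaccharide, whereas catalytic inactivation increases it. The usual reading there gives the wrong direction. Whether S. thermophilus behaves likewise has to be tested.

Grow at least three independent cultures each of the parent, the phenylalanine mutant and a Walker A lysine-to-alanine kinase with its tail intact. Measure kinase protein and polysaccharide directly, because viscosity also depends on acidification and the milk protein gel. If both mutants move output the same way, and loss of kinase protein cannot account for the shift, accept the substitution provisionally.

Otherwise, set it aside and compare the parent, the dead kinase, a phosphatase mutant and their combination. Blot for kinase and phosphotyrosine, confirming that the double mutant loses the signal. A kinase deletion is no substitute, since it removes the protein's other functions.

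The laboratory should add the dead kinase to its first fermentations and choose starters only after this comparison.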